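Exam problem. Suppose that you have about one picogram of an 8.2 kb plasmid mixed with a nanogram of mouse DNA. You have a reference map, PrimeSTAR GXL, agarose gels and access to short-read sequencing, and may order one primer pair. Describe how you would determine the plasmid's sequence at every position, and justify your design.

Answer. The target must be amplified, yet has no spare flanks on which to put primers. Since oligos replace whatever they bind, such a target loses information unless those sites are copied a second time. Back-to-back primers would conceal variants in about 50 bases.

I would place the primers facing inward in unique sequence, their 5′ ends about 130 bp apart. Surprisingly, with GXL the short product does not exclude a long one, comprising the circle plus the overlap, which forms nearly as readily as with outward primers. This is known behaviour with no established explanation.

I would run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes, then gel-purify and sequence the 8.3 kb band. After trimming terminal primers and merging the duplicated ends, I would call each primer site from its internal copy.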